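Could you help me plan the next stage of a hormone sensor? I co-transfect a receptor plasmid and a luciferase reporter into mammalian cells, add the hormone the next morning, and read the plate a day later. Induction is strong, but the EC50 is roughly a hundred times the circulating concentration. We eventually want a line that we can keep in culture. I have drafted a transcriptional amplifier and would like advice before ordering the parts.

Calling this sensor too insensitive now could commit you to an amplifier you do not need. Transient co-transfection can overstate EC50 by more than a hundredfold, probably because cells receive very unequal numbers of plasmids. Adjusting DNA doses moves the average but leaves that spread. Measure again with the receptor integrated.

1. Clone the constitutively expressed receptor into a selectable Sleeping Beauty transposon. Ideally, give the reporter its own transposon and a different marker.
2. Transfect 600,000 cells for 16 hours using 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine.
3. Select for about ten days, starting from 5 µg/mL blasticidin and 2.5 µg/mL puromycin as your markers require. Confirm that untransfected cells die.
4. Test the uncloned pool, where most of any gain should already show. Transfect the reporter if it is not integrated. Apply vehicle and 1 pM to 10 µM hormone in triplicate for about 24 hours. Include transient and receptor-free cells with identical reporter, medium and timing.
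5. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with concentration c and Hill slope h. Confirm both plateaus and compare log EC50 across independent runs.
6. Check that circulating concentrations give graded signals above the vehicle mean plus three standard deviations.
7. For your permanent line, sort single cells and screen a few dozen clones. Verify the chosen one with an antagonist, in your sample matrix and across passages.

Order the amplifier only if the stable cells still fall short. Evidence for the size of this shift is narrow, so rely on your own comparison and do not apply a correction factor.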